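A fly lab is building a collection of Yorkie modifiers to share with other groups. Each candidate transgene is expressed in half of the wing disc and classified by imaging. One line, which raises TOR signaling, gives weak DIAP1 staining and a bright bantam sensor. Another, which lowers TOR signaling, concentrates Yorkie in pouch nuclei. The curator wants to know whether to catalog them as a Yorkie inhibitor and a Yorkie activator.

Start with the chain that produces the images. Yorkie enters the nucleus, occupies enhancers and drives transcription, and then the products accumulate. At steady state, roughly:

DIAP1 protein = mRNA level × translation rate per mRNA ÷ protein decay constant.

Yorkie supplies the first term, so weak staining implicates it only if the others hold steady. High TOR appears to lower DIAP1 after transcription. It also lowers bantam activity, brightening the sensor, without detectable loss of Yorkie activity. Since both products oppose apoptosis, one death-promoting response could move both. Their agreement cannot identify the cause.

Likewise, nuclear entry implies activation only if binding follows. Under low TOR, pouch Yorkie becomes more nuclear and less phosphorylated while binding and output fall.

Both classifications therefore require measuring the middle of the chain.

1. Most importantly, cross each line to fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 reporter, confirming that Yorkie knockdown dims each. Use all three, because ex-lacZ can miss TOR inhibition at 25°C yet respond at 29°C.
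2. Compare DIAP1 staining with diap1 transcription. Protein loss with steady reporters points to a route bypassing Yorkie.
3. Read localization and S168 phosphorylation only beside those reporters.
4. Resolve conflicts by chromatin immunoprecipitation from 150–200 discs per genotype, with IgG, unrelated-locus and Yorkie-knockdown controls. Expect just two- to threefold enrichment at diap1 normally. For enough low-TOR tissue, induce throughout grown discs 8–10 hours before dissection.
5. Stain the high-TOR line for active caspase. Restore DIAP1 or bantam at levels that cause no overgrowth alone to see whether death conceals growth.

Catalog a line as reducing Yorkie activity when its reporters fall, ideally with reduced occupancy and steady unrelated genes. The supposed activator may be the one that qualifies. Evidence for the high-TOR bypass is limited and mostly negative, so let these crosses decide each label.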